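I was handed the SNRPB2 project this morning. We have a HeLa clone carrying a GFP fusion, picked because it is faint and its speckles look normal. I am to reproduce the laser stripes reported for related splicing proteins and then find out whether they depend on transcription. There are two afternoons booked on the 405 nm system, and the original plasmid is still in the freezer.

Above all, I must put inhibitor-treated dishes into the first session, even if untreated cells show nothing. The clone gets vehicle, 50 μM DRB to block transcription, or 100 nM spliceostatin A to block splicing. An hour will do, since a whole day can deplete repair proteins such as RAD51.

My instinct was to get a stripe first and then try to remove it. But below saturation, enrichment is roughly site abundance × affinity × free fraction. If this faint fusion is nearly all occupied in splicing, I could spend both afternoons on flat traces. DRB might be the very thing that frees enough protein to see.

I will also look up how those reported proteins were expressed, and transfect our plasmid to reach two to four times the clone's level. Every nucleus gets its brightness logged before I fire. A GFP-only dish will show whether the tag itself is recruited.

I will hold the laser settings constant and film straight away, because the response may be brief. After subtracting background, I will compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Undamaged regions give me a noise band around one, with recruitment above it and exclusion below.

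Stripes with both drugs and with extra protein would make short supply plausible. I would then bleach spots in undamaged nuclei, expecting faster recovery after treatment. If the protein became more mobile yet recruited less at comparable damage, I would lean toward binding sites that need transcription.

I am borrowing this idea from SNRPA1 in U2OS cells, so it is only a hypothesis for my clone. Even within U2, SF3A3 leaves tracks, and these drugs deepen its exclusion. If I see a stripe only after intervening, I will report it that way and make no claim that native SNRPB2 normally gathers there.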